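Glance at Arabidopsis infected with Verticillium fungus, and you might assume that the least stunted families harbour the least fungus. They can harbour the most. Development time is probably responsible, since fast families tend both to keep their height and to be heavily colonised.

Now take a microscope that measures height with a hovering pipette. It hovers closer to strongly charged surfaces, so they read too low, and a weakly charged film lying on one reads too thick. In both cases, the groups differ in something extra that moves the measurement.

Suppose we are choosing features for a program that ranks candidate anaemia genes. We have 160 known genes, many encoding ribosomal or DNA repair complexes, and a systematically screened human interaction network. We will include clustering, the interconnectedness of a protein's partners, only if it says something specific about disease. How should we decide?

Our groups differ in something extra too: their cellular jobs. Clustering is our height reading, and function is our charge or development time. Complexes are densely connected, so against random genes, ours will probably look clustered, and we could build a program that merely finds complexes.

Disease genes concentrate in functions with network positions of their own, and neither systematic screening nor matching partner counts removes that. We need non-disease sets with the same functional makeup. Unlike development time, function isn't one number: each gene brings several annotations. So take several dozen broad Gene Ontology process terms, draw 160 annotated non-disease genes, and propose random swaps, accepting only those that reduce the summed squared differences in term counts. Build 1,000 sets independently, and include clustering only if the anaemia genes stand out against them.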